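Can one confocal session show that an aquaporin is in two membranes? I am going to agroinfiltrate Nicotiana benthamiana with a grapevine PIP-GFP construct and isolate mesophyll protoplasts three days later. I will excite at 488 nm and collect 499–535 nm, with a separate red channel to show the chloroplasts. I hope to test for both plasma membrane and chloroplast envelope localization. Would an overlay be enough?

Best answer: People usually take a green halo around a red chloroplast as proof, but you can get that overlay with no GFP in the envelope. At your settings, chloroplasts in these protoplasts can fluoresce green both internally and around the edge, and the halo survives higher resolution. Chlorophyll leakage is only a guess at the cause, as are flavins and carotenoids, so red subtraction is not a dependable fix.

The decisive test is fluorescence lifetime imaging. If you can get onto a Leica with FAST FLIM, use the ×40/1.1 water lens, 473 nm excitation, a 493–550 nm window and 10 line accumulations. Read GFP's lifetime from the clearly labeled plasma membrane, then look for it in the halo. If no component matches, say that you could not detect envelope GFP. That wording leaves room for trace amounts.

On another system, or without lifetime capability, infiltrate a second set of leaves with Agrobacterium lacking GFP and process them in parallel. Matching matters because stressed cells can fluoresce differently. View plenty of cells from two preparations without touching the acquisition settings. If control halos are missing or far fainter, your original setup is fine. If they look alike, your overlays say nothing reliable about the envelope.

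In that case, if lifetime imaging is out of reach, run excitation and emission scans and image again, beginning with 482 nm and 525–542 nm. Clean images are possible that way, although a direct comparison with your settings on one instrument is still missing. The tighter band could lose faint real signal, so verify that the plasma membrane remains bright.

For any halo that holds up, use markers to rule out surrounding cytosol and nearby membranes, and consider immunogold for independent evidence. Claim both locations only if the halo is distinct from or well above chloroplast background and is on the envelope. If it falls short, publish the plasma membrane location.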